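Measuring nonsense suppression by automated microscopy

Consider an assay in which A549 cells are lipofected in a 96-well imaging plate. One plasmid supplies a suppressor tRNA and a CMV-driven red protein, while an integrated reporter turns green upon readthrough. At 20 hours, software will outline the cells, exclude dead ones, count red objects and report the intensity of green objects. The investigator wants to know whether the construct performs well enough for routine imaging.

Those two outputs can approve a construct that has lost most of its activity. In lipofected A549 cells, adding a Pol II marker to a suppressor tRNA plasmid makes readthrough-positive cells much rarer. With a CMV marker at 20 hours, neither the red count nor the intensity of the remaining green objects reveals the change.

Include wells receiving the same plasmid without its marker cassette. Hold plasmid copy number constant, and make up the DNA mass with promoterless filler. Identify cells by a nuclear stain, independently of either fluorescent protein, and compare the percentage of all live cells that are green. If the combined construct underperforms, begin by trying the marker on a co-transfected plasmid.

Is this certain to work? The matched comparison can be relied on to show whether the cassette costs responders at that endpoint. Separating the plasmids is only worth trying, since any competition for cellular resources would persist. Score those wells in the same way, and adopt the separate plasmids if their green percentage meets the assay's needs.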